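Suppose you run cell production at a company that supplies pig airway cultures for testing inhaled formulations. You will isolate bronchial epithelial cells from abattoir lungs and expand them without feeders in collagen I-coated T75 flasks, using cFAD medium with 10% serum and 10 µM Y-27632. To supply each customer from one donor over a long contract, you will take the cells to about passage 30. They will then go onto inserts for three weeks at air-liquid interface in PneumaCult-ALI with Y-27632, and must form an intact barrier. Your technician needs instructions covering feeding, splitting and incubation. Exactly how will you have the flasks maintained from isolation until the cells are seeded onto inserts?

Your technician will see attachment, cobblestone morphology and time to confluence, whereas your customer needs cells that can still seal an epithelium months later. Those properties can separate. Y-27632 keeps basal cells dividing, so a flask can look healthy at passage 30 after losing much of its ability to differentiate. I would choose the conditions by what accumulates over that time.

Crowding encourages squamous differentiation, and very sparse seeding selects a few fast clones, but regular subconfluent splits limit both. Fibroblasts could inflate the counts in 10% serum, although they detach earlier than epithelial cells and are manageable during ordinary trypsinisation. Abattoir microbes mainly threaten the first passages, which routine antimicrobial cover addresses. Keeping Y-27632 on the inserts could affect differentiation, but that exposure is the same at every passage and need not prevent a barrier.

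The incubator gas is harder to dismiss. A standard carbon dioxide incubator would expose these cells to near-atmospheric oxygen through perhaps eighty doublings without feeder support. Airway epithelium does normally face air, but its basal cells rarely divide there. Under sustained proliferation, oxidative damage and selection could erode barrier formation while the inhibitor keeps growth looking normal. Low oxygen should reduce that burden and favour the basal state. It can also suppress ciliation, so it belongs in the expansion phase only.

Keep flasks humidified at 37 °C in 2% oxygen and 5% carbon dioxide from isolation until insert seeding, then use ambient oxygen. Feed 15 mL cFAD with fresh 10 µM Y-27632 three times weekly, including antibiotics and amphotericin initially. Trypsinise at 80% confluence and split 1:6 onto fresh collagen I. Late barrier failure after expansion in room air is an unproven risk, and I am moderately confident that low oxygen reduces it.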